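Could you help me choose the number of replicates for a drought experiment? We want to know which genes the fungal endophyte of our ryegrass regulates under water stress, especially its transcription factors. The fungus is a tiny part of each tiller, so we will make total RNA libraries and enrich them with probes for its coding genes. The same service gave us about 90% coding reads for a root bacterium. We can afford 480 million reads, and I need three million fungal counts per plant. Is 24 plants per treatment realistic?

Probably not. Your replicate number depends on usable yield, and the bacterial figure may badly overstate it. A eukaryote captured from total RNA can retain so much multimapping rRNA that only 20-30% of its reads count. Weakly expressed genes, including many transcription factors, drop out first.

1. Poly(A)-select before making libraries and capturing. Your nuclear mRNAs have tails, and roughly half the fungal reads should then be coding.
2. Build the probes from your counting annotation, screen them against grass and fungal rRNA, and leave rRNA-overlapping genes uncounted.
3. Set reads per plant to counts / (fungal-mapped fraction × coding fraction). Assuming 0.5 × 0.45 with selection, you need about 13 million, which buys 18 plants per treatment before duplicates. Assuming 0.25 × 0.2 without it, you need 60 million, which buys four.
4. Test those assumptions on your least colonized tiller, since support for them is limited and other labs' experience is mixed. Map to both genomes with multimappers retained, and measure fungal, coding, multimapping and rRNA shares.
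5. Fix replication from that pilot, and subsample the final reads to check for saturation.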